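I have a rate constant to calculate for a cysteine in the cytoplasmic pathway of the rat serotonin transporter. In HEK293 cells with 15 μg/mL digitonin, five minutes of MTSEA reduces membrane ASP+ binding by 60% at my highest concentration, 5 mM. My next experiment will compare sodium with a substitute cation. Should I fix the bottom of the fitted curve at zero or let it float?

Postpone the fit, because either choice could give you a number that reflects MTSEA entry. With too little digitonin, some transporters escape modification even at 5 mM, distorting both the depth and the midpoint of the curve.

Collect five-minute curves from 1 μM to 5 mM at 0, 15, 20, 25, 30 and 40 μg/mL digitonin. Wash before imaging, subtract the signal that persists in 10 μM fluoxetine, and express each curve relative to cells that saw only that amount of detergent. Take the first dose at which the curves stop deepening or shifting, provided the controls still show clear membrane binding. No single dose has been shown to suit all cell lines. A nonzero bottom is justified only when it withstands increases in both digitonin and MTSEA.

At the chosen dose, compute k = ln(2)/(300 s × IC50), with IC50 in molar units, and make sure the parent construct reacts far more slowly. Then vary the cation during modification alone, returning every sample to the same buffer for binding.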